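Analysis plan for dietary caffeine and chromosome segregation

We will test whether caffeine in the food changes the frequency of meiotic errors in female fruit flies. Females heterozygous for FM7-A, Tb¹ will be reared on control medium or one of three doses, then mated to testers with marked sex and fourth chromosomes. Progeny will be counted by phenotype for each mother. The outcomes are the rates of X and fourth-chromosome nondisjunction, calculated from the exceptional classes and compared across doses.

Before dosing, we will rebuild the females with FM7c, using stocks with no FM7-A ancestry. FM7-A is an X;4 translocation that leaves the essential X tip and rDNA on an unmarked fourth. Balancer sons die without that chromosome, so they cannot be homozygous for a marked fourth, and balancer daughters lacking it survive less well. Standard formulas would confuse these losses and the translocation's own segregation with changes in nondisjunction. Outcrossing alone is insufficient because the small piece persists invisibly. All rates, including the untreated baseline, will come from the rebuilt females.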